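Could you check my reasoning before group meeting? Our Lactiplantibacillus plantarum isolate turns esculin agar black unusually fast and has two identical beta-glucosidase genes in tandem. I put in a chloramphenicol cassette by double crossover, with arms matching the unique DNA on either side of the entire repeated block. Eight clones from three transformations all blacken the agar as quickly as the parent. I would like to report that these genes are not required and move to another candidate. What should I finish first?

Your reading is sound, subject to the ordinary checks on a deletion. Unchanged knockouts of a duplicated gene become misleading when the cassette can enter either copy. The recovered clones may then all carry it in the same one, leaving the influential copy intact. Your arms flank the whole block, so the intended replacement removes both genes together. There is no choice of copy and no recovery ratio to estimate.

I would finish the work as follows.

1. Streak one clone from each transformation to single colonies. This gives you three independent mutants and removes any parental cells that could darken the agar.

2. Verify both ends of the replacement. At each end, pair a cassette primer with a chromosomal primer lying beyond the homology arm, and sequence the product.

3. Run a PCR within the glucosidase coding sequence, using the parent as a positive control. The mutants should give no product, while an unrelated locus should amplify normally from the same DNA.

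4. Repeat the esculin assay with matched inocula, the parent and an uninoculated control. Read it at several early times, since a fully black plate can conceal a difference in rate. Check that the strains grow comparably.

5. If the verified mutants still match the parent, report that the tandem pair is not required for rapid esculin hydrolysis under these conditions, at the resolution of a plate test. This wording leaves room for a small contribution or for activity on another substrate.

Then go on to your next candidate. This species commonly carries several enzymes that act on beta-glucosides, so the remaining annotated ones are a sensible place to look. You do not need more transformants or separate knockouts of each copy to support the statement you plan to make.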